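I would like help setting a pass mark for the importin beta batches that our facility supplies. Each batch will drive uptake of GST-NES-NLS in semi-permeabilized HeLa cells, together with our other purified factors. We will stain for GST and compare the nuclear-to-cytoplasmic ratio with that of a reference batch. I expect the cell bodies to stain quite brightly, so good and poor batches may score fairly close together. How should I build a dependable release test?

Lower the cytoplasmic background before you choose a pass mark. It sits in the denominator of your score, squeezing good and poor batches together, and counting more cells will not remove it. The most useful change is 0.01% Triton X-100 in the import mix. People tend to omit detergent to protect the envelope, but at this dose nuclei still concentrate cargo and exclude antibodies, while the background falls.

1. Standardize on 1 µM cargo, purified factors and 60 minutes at room temperature, where the benefit is known to hold.

2. With the reference batch, run three mixes side by side, containing no blocker, 1% BSA or 0.01% Triton. Make the BSA a full 10 mg/mL, without assuming that a tenth as much would serve.

3. Image at fixed settings and measure the two compartments separately. You want a darker cytoplasm with equally bright nuclei. Expect some residual staining, and a slight visual advantage for Triton over BSA.

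4. Carry extra coverslips through the whole incubation and stain for PARP, skipping the detergent step of your staining protocol. Nuclei exposed to 0.01% Triton should remain unstained, and a positive control given 0.25% should stain.

5. That checks only for antibody-sized openings, so also confirm that unfixed nuclei keep out a cargo-sized dextran. If it enters only with Triton, reduce the concentration or adopt BSA. If Triton brings no improvement, stay detergent-free.

6. In the chosen mix, run a dilution series of the reference and a control without importin beta on several days. Pick a concentration at which the score still responds to lost activity. Report activity relative to the reference, since Triton may affect absolute transport rates.

Once Triton passes these checks, write it into the protocol for every sample and control, and set the pass mark from the reference batch's day-to-day spread in that mix.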